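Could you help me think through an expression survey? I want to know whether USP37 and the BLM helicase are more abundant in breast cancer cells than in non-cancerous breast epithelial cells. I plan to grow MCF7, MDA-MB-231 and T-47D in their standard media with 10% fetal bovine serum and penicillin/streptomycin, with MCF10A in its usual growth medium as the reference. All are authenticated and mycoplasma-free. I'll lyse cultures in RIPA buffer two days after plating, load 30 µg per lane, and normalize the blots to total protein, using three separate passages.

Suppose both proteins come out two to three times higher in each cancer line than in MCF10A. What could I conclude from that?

Both proteins vary through the cell cycle, with USP37 rising around G1/S and BLM accumulating in S and G2, so the first thing I'd consider is whether you would simply be comparing cycling cells with resting ones. To explain the whole difference, each cancer line would need at least two to three times MCF10A's share of cells in those phases. That is unlikely here. In its usual medium, with EGF and insulin, MCF10A doubles in roughly a day or less, about as fast as MDA-MB-231 and generally faster than MCF7 or T-47D. Two days after plating it should be cycling well, provided you haven't seeded it densely enough to reach confluence. Cell-cycle differences could shift the ratios somewhat, but are unlikely to create this excess in all three lines.

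The media also differ, which could affect expression. However, MCF10A's supplements promote proliferation and would, if anything, tend to raise these two proteins and narrow the gap. Moving it into the cancer cells' medium would slow its growth and give you a worse comparison. Normalizing to total protein is also sensible, since housekeeping proteins can differ between these lines.

You could conclude that USP37 and BLM are both two to three times more abundant, per unit of extracted protein, in these three breast cancer lines than in MCF10A under standard growth conditions. That is consistent with elevation in both luminal and triple-negative cancer cells, and I'd run the survey as planned. MCF10A is a single immortalized reference, so extending the finding to breast cancer generally would take primary cells or tissue, and the shared increase would not by itself show that USP37 stabilizes BLM.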